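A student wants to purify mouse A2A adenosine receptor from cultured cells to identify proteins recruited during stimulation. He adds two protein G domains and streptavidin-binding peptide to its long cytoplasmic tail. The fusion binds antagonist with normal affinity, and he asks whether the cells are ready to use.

**Does binding settle the matter?** No. On human A2A, this fusion retains antagonist affinity but weakens agonist potency for cAMP about twentyfold.

**What should he build?** He should try the cassette on the N-terminus. That end tolerates it in the human receptor, despite being short and lacking a signal peptide.

**How can he confirm this for mouse?** Evidence covers only human A2A in HEK293 cells, so he needs full CGS21680 cAMP curves at matched receptor expression. EC50(tagged)/EC50(untagged) should be near one, with comparable maxima.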